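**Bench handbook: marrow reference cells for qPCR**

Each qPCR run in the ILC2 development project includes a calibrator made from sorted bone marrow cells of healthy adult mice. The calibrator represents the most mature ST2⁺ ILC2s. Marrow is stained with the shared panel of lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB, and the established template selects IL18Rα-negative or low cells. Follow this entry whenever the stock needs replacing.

These cells already express ST2, so the IL18Rα-low gate is appropriate. It fails for late committed precursors, which retain IL18Rα while losing α4β7 as IL17RB emerges. Those require Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ gating without α4β7 selection.

1. Select live Lin⁻ CD127⁺ CD135⁻ singlets to remove other lineages.
2. Keep ST2⁺ cells, because this identifies ILC2s.
3. Collect the IL18Rα-negative or low fraction as usual, because losing this receptor follows ST2 acquisition and marks maturity.
4. Lyse the cells promptly to preserve their RNA.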